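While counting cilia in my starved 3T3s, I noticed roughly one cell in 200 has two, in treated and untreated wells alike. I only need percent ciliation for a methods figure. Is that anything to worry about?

No, that's nothing to worry about. An occasional cell with two cilia is normal in cultured 3T3s, and about 0.5% in both treated and untreated wells gives no hint of a treatment effect. Such cells usually have an extra mature centriole, often after a failed division, so you may notice that they are larger or have two nuclei.

For the figure, just keep the scoring consistent:

- Count a cell with two cilia once, as ciliated, and report cells with at least one cilium divided by total cells.
- If software divides cilia by nuclei, the doubles add only about half a percentage point, which is likely well below your variation between wells.
- Score around 200 cells per condition in each of three independent experiments, choosing fields in the DAPI channel so that the cilia don't influence your choice.
- Keep confluence and starvation time the same, since both affect ciliation far more than this will.

A line such as "Cells bearing one or more cilia were scored as ciliated" covers it in the methods, and no extra staining is needed. I'd only look again if the frequency climbed to several percent with passage or began to differ between conditions. In the first case, thaw an earlier vial. Otherwise, carry on with the counts you have.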